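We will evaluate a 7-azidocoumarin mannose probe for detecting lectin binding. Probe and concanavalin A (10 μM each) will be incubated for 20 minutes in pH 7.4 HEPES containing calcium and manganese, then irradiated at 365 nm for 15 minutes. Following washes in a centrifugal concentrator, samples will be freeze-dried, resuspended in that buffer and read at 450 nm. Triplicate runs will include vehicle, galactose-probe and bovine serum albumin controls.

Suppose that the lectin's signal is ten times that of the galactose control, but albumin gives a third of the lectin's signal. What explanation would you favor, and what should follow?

I would favor mannose-directed labelling of concanavalin A, with separate, sugar-independent labelling of albumin. The tenfold preference over the galactose probe matches the lectin's specificity, while albumin's hydrophobic pockets readily bind coumarins.

Could pH distort the fluorescence? That would require the samples to differ appreciably, but all are read in the same pH 7.4 buffer. HEPES is nonvolatile, and lactone opening needs considerably more alkaline conditions, so this would not explain the pattern.

Next, add excess methyl α-mannoside, which should suppress the lectin signal and spare albumin's, and test the galactose probe on albumin, expecting similar labelling. If confirmed, use the competable signal as the binding readout in protein mixtures.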